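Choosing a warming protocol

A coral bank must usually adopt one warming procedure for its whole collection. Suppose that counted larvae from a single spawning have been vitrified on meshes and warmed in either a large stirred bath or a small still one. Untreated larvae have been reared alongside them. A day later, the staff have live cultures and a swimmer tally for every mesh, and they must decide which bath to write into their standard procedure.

The higher tally may belong to the bath that breaks more larvae, because vitrified larvae can apparently split into normal-looking swimmers. Before ranking the baths, count only normally shaped bodies moving forward, and photograph about 100 per group, including the untreated group, against a scale. Calculate each volume as (4/3)πb²c, where b and c are half the length and width. If a bath's median falls well below the untreated median, its swimmer percentage is only an upper bound on whole-larva survival, possibly two or three times too high. Choose using counts and volumes together.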